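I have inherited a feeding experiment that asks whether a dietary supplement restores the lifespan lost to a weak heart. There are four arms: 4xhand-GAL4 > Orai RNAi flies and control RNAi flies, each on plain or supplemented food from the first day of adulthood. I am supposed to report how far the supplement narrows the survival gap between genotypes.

Over half of that gap could come from wings. This knockdown damages them, probably through hand expression in wing hearts, so merely making food less sticky might resemble cardiac rescue.

I will remove both wings from every fly in all four arms on eclosion day, with identical handling. For each diet I will subtract knockdown median lifespan from control median lifespan, then compare the gaps. Since trapping is unproven, I will keep winged vials too and log stuck flies. Any rescue needs confirming with tinC-GAL4, which leaves the wings alone.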